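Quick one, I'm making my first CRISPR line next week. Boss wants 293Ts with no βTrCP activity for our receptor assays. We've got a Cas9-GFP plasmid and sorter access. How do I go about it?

You need to hit two genes, BTRC (βTrCP1) and FBXW11 (βTrCP2), because they overlap in function. Double knockouts are possible in 293-derived cells but may grow poorly, so for a first line I'd knock out BTRC and then deplete FBXW11 with siRNA for each assay. Agree that with your boss before ordering, since knockdown can leave some activity.

Use CRISPOR or CRISPick to choose two or three guides in an early coding exon shared by all isoforms, upstream of the WD40 repeats. Clone them into your plasmid if it has a guide cassette, or use a separate guide vector. Order genotyping primers now too, as cloning takes about a week.

Transfect about 2 µg per six-well well at 70% confluence, with a non-targeting control alongside. After 48 hours, sort single GFP-positive cells into two or three 96-well plates per guide, using 50% filtered conditioned medium. Keep a bulk-sorted pool as a backup and check its editing by Sanger sequencing with ICE or TIDE, so you know early which plates deserve attention.

Colonies take two to three weeks. Screen about 24, looking for frameshifts in every allele and no wild-type sequence. Amplicon sequencing helps because 293Ts often carry three or more copies. Confirm by western if you have a reliable antibody, then freeze three clones covering at least two guides. Allow six to eight weeks overall.

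For assays, transfect 10 to 20 nM FBXW11 siRNA and work 48 to 72 hours later, checking knockdown by qPCR. To check for remaining activity, add 10 ng/ml TNFα for 15 to 30 minutes. IκBα should largely disappear in controls but persist in phosphorylated form in depleted cells.

If activity remains or you need a stable system, knock out FBXW11 too. If early cuts yield no clones, target its WD40 repeats, which may leave residual activity, or use inducible FBXW11 shRNA or a degron tag in the BTRC knockout. Confirm any receptor phenotype by adding each paralogue back separately, as they aren't always interchangeable.

For a quick answer while the clones grow, try your receptor assay with siRNAs against both genes, or with dominant-negative βTrCP lacking the F-box. Keep going if neither has an effect, since the dominant negative can miss a real target even while stabilising a control substrate.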